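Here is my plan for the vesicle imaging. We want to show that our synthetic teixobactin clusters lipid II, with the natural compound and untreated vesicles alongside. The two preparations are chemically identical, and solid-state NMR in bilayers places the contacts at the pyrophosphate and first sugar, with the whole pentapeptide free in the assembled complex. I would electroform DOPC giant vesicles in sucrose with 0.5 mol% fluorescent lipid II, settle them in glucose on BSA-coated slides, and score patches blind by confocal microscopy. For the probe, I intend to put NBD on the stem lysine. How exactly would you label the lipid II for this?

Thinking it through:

The first thing I need to settle is whether a dye on the lysine could hide real clustering. Teixobactin grips the pyrophosphate and first sugar, and the pentapeptide remains free even in the assembled complex, so a small label there should obstruct neither binding nor oligomer packing. Modifying the lysine removes a positive charge, but at a residue making no contact. Since the two preparations are chemically identical, I have no reason to expect the synthetic one to depend on the stem differently.

Could clusters form but stay dark? NBD bleaches and can self-quench when crowded, so I wouldn't convert brightness into molecule counts. However, gathering a probe from 0.5 mol% into dense patches also depletes the surrounding membrane, and I expect ample contrast for scoring their presence.

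Patches might also appear without teixobactin doing the clustering. DOPC is fluid at room temperature and has no domains of its own, and NBD is unlikely to aggregate such dilute lipid II. Anything caused by electroformation, the sugars or the BSA surface would turn up in the untreated vesicles, which are being scored blind. I see nothing here that justifies moving the label, especially toward the binding site.

I am therefore fairly confident in going ahead as planned. I would use the lysine form of lipid II with one NBD on the side chain amine at position three. I would react UDP-MurNAc-pentapeptide, whose only free aliphatic amine is that lysine, with excess NBD-aminohexanoate succinimidyl ester in bicarbonate near pH 8.3, in the dark, and purify it by reversed phase HPLC. I would then convert it with MraY and MurG, undecaprenyl phosphate and UDP-GlcNAc, extract and purify the lipid, confirm its mass, and mix it into the DOPC at 0.5 mol% before electroformation.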